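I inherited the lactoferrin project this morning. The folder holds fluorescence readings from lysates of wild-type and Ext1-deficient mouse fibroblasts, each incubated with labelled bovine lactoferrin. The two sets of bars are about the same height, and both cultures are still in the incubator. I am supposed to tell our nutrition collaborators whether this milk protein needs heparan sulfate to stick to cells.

What would give me matching bars? Lactoferrin might not need heparan sulfate (HS), or the deficient flask might contain plenty of cells that make it. A lysate cannot distinguish these explanations. With a fraction f binding like wild type, the gap shrinks to (1 − f) of its real size, so a half-positive flask would cost me half the effect.

The passage log cannot settle this either, since positive cells can become the majority within weeks. I have no good estimate of the risk in fibroblasts, which means I have to look.

I will rerun binding and stain cells from the same harvest with anti-HS antibody 10E4, after an hour's recovery from trypsin. With dead cells excluded and a secondary-only control, the flow histograms should reveal any positive population.

If one appears, I will dilute to 0.5–1 cell per well, verify single colonies, screen about twenty, and compare binding on negative and positive siblings. If none appears and the wild type stains, equal binding above background lets me report HS independence under these conditions.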